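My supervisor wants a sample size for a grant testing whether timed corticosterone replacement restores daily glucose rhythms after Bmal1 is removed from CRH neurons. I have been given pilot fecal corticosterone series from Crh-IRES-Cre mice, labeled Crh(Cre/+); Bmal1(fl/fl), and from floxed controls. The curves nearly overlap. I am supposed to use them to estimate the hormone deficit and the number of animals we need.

I cannot size a rescue from mice that may have nothing to rescue. One Cre allele can spare BMAL1 in paraventricular CRH neurons, leaving corticosterone rhythmic as usual.

I will budget for a new pilot, intercrossing these animals and typing both Crh alleles to select Crh(Cre/Cre); Bmal1(fl/fl) offspring. Crh(Cre/Cre); Bmal1(+/+) controls will show whether the doubled knock-in causes trouble itself. Since findings are few and inconsistent between labs, I will check both dosages by CRH and BMAL1 co-staining. My effect size will come from verified knockouts.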